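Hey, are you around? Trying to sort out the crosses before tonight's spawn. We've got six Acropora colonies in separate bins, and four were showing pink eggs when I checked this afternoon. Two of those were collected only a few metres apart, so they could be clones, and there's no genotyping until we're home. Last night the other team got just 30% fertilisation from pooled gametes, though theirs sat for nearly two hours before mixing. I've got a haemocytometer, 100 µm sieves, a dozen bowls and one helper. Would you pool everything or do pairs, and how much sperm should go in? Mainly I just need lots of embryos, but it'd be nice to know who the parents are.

I'd pool most of it, aiming for about a million sperm per mL, and do a couple of pairs on the side. Possible clones matter little in a pool of four, but don't pair them, as Acropora rarely self-fertilises. The other team's delay may well explain their 30%, so mix within 30 minutes of bundle breakup.

1. Label bowls and have filtered seawater ready at reef temperature. Check all six colonies for setting after dusk, under red light.
2. Skim bundles with minimal water, reserving a little from each colony.
3. Pool the rest in roughly equal shares, swirl gently and spread over about eight bowls, with eggs no more than one layer deep.
4. Count a killed sperm sample and dilute. On a standard haemocytometer, you want about 100 per 1 mm square. If rushed, aim for slightly cloudy water.
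5. Have your helper combine reserved bundles in two pairs, each suspected clone with a different distant colony. You'll know both parents, though not which was the mother.
6. After about an hour, before cleavage, rinse gently on submerged sieves and move to clean bins at low density.
7. Score 100 eggs per batch for cleavage at two to three hours, handling gently.

If only the suspected clones spawn, cross them anyway and ask the other team for sperm from the same species. Save tissue from each parent in ethanol for genotyping.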